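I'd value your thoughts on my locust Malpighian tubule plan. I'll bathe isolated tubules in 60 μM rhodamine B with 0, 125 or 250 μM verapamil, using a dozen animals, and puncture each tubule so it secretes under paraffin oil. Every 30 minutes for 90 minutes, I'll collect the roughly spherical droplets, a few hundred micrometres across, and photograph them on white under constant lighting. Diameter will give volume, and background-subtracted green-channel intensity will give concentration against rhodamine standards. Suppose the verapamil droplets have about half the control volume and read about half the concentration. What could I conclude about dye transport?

Reading concentration from colour comes from cuvette colorimetry, where samples and standards share a fixed optical path. A spherical droplet lacks that property because its depth is its diameter. Green light absorption depends on concentration multiplied by path length, so a smaller droplet looks paler at the same concentration. Constant lighting and background subtraction do not remove this effect, and here droplet size changes with treatment.

The size of the bias can be estimated. Halving the volume reduces the diameter to about 0.79 of the control value. Against a single calibration curve, an unchanged concentration would therefore read roughly 20% low. Explaining the entire halving would require half the diameter, or one eighth of the volume. The observed reading instead implies a concentration of roughly 0.5 divided by 0.79, or 0.63 of control. Refraction and the camera's broad green channel make this correction approximate.

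A second concern is that verapamil evidently reduces fluid secretion too. Rhodamine B can cross membranes passively, so slower flow could lower dye output by allowing more to leak back. Slower flow alone should leave the concentration similar or higher, however, so it is unlikely to explain a concentration that remains lower after correction.

The likeliest conclusion is that verapamil does reduce net dye transport, but the uncorrected readings exaggerate the effect. Concentration is roughly two thirds of control rather than half, and dye output is roughly one third rather than one quarter. Reliable values require standard droplets under oil spanning both diameter and concentration, or measurement in a capillary of fixed depth. The result would be consistent with inhibition of a P-glycoprotein-like transporter, although the fall in fluid secretion means that a broader effect on the epithelium could contribute.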